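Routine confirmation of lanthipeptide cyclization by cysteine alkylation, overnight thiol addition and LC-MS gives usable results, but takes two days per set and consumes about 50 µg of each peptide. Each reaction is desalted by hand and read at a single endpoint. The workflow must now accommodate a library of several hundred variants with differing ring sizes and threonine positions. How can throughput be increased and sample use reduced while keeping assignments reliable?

I would move to 96-well plates, screen everything with a short cysteine alkylation, and replace hand desalting with an online trap. Reserve thiol addition for ambiguous variants, since it is the slowest step and its rate depends on residue and ring context as well as cyclization.

Start with about 1 µg of peptide in 20 µL of buffer at pH 6.5 to 7. Reduce with 0.5 mM TCEP for 15 minutes, split, and treat one half with 5 mM N-ethylmaleimide (NEM) for 20 minutes at room temperature. Acidify and inject 50 to 100 ng on a five-minute gradient, diverting salts to waste. The untreated half gives the dehydration count, and each 125.05 Da shift counts one free cysteine. Allow about a day of unattended instrument time per 96 variants.

Include an unmodified precursor, a verified cyclic peptide, a cysteine-free peptide and blanks on every plate. Automate extraction of the expected masses, flagging partial alkylation, weak signals and multiple peaks. Collect MS/MS on the untreated half, because absence of free thiol does not establish ring connectivity.

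For flagged variants, run thiol addition on 1 to 2 µg and sample at roughly 15 minutes, one hour, four hours and overnight. Dehydrobutyrine from threonine usually reacts much more slowly than dehydroalanine, so a single endpoint can miscount. A labionin ring can, however, activate a dehydrobutyrine just after its central residue, so an early adduct in such variants need not mean leftover dehydroalanine or failed cyclization. Final hits and unresolved topologies merit hydrolysate analysis or NMR.

Before committing the library, compare both workflows on about a dozen variants spanning the ring sizes and threonine positions, including known failures. Use low-binding plates, as adsorption becomes significant at this scale.

If instrument time is limiting, pool four to eight variants whose masses and adducts do not overlap, keeping positional isomers apart. MALDI with plate-based cleanup is faster still when a qualitative answer is enough.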